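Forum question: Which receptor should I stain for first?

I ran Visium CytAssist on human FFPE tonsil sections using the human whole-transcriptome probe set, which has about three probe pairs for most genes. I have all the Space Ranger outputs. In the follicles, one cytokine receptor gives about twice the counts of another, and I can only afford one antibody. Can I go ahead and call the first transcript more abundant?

Best answer: Look at the individual probes first. Gene totals are sums, and probes against one transcript can differ more than a hundredfold. At equal abundance, a receptor with one working probe could read about threefold lower than one with three, enough to explain your gap. This is known from limited single-cell Flex evidence, but Visium also sums ligated probe pairs, so check your own sections.

Restrict the raw probe-by-barcode matrix to spots under tissue. Pool sections and calculate each probe's mean, including zeros. Then compute r = probe mean / highest probe mean for that gene. Consider dropping probes with r below 0.2, using one list for all sections. In each spot, divide the summed retained counts by the number of retained probes, then normalize.

Repeat at 0.1 and 0.3, and compare the rankings with the default one. Distrust ratios for barely detected genes, confirm that each dominant probe marks the expected anatomy, and check discarded probes for signal in small niches. This adjustment has no proven accuracy benefit and cannot give absolute abundance, so if the order flips, treat it as unresolved.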